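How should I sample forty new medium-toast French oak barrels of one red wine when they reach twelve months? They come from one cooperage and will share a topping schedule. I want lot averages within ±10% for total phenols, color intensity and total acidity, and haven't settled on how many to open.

Best answer: Letting a few containers speak for many depends on how much the particular measurement varies among them. Trouble can arise when the result is a small residue of two big readings. Anthocyanins by sulfite bleaching can have a coefficient of variation of 30–50% in barrels like yours, probably partly for that reason.

Nothing on your list is calculated that way. Under your conditions, phenols and color intensity typically vary by about 3%, and acidity by under 2%, so the customary handful is enough. Four barrels give a 95% interval of 3.18 × 3/√4, or roughly ±5%.

Pick four at random, sample each at the same depth, assay them separately, and report each mean with its interval.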